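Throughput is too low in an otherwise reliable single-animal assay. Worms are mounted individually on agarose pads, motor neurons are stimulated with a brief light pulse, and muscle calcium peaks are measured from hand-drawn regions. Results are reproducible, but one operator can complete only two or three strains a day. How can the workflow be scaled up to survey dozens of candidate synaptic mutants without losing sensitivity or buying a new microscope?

Image worms together, automate the analysis, and lengthen the stimulus. Vesicle loading and priming mutants can have normal peaks, probably through increased muscle excitability, yet fatigue early under sustained light.

1. At low magnification, image about 1,000 synchronised adults per well in three independent replicates. Alternatively, mount 10 to 20, separated, on 10% agarose with 0.1 µm polystyrene beads, at 4x or 5x (saved 10x positions if dim, without prestimulating neighbours).
2. Record a baseline, then illuminate evenly for 120 s. Use submaximal light for brief pulses.
3. Extract ΔF/F in Fiji or Python, subtracting background and the blue-light offset. Validate segmentation against hand-drawn regions.
4. Score both the peak, which catches receptor defects, and the late peak-normalised signal. Try 90 to 120 s for pools, earlier for individuals. This index is provisional, so validate it on known mutants.
5. Include wild type, no-retinal controls and a known weak mutant daily, using one retinal batch.
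6. Retest hits blind in single worms, including sustained light. Mechanism needs electrophysiology.

If crossing in the transgenes becomes limiting, prioritise candidates by aldicarb sensitivity first, accepting that this will miss some.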